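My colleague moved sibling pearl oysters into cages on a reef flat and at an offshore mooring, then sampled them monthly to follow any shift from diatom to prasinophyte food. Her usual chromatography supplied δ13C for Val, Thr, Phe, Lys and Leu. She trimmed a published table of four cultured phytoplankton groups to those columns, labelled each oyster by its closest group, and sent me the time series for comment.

These oysters could switch foods without their labels reliably following. Trimming the table discarded isoleucine, which holds diatoms apart from prasinophytes, and repeated sampling cannot replace it. Losing Lys instead would have left all four groups distinguishable.

Since the evidence is a single library, she should verify this in hers. She should run leave-one-out discriminant classification on the cultures twice, with and without isoleucine, centring each sample on the relevant panel's mean. The diatom–prasinophyte cells of the confusion matrices matter most. Heavy confusion there means remeasuring the oysters with isoleucine before claiming either change or stability.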